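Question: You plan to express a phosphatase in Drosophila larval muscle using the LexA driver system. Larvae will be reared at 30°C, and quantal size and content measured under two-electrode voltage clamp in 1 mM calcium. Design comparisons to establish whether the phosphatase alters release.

Model answer: Nonlinear summation of potentials is no concern, because voltage is clamped.

The phosphatase does, however, come with a foreign transcription factor. Controls lacking a whole package attribute its incidental effects to the ingredient of interest. Thus a carrier protein incapable of carrying ubiquitin can look active in a test-tube reaction, when the only control is to omit it.

Here LexA's effects could masquerade as the phosphatase's. This is only a suspicion, but muscle Gal4 at 30°C can, by an unknown route, decrease quantal size by 35–40% and increase content by half.

I would rear wild-type, heterozygous LexA-only and experimental larvae together, and compare the first two to measure any shift. I would test the phosphatase against LexA-only, without demanding a difference from wild type, since lost compensation can resemble wild-type release. Finally, I would repeat any defect at 25°C with expression confirmed, as heat can disable compensation when receptors are impaired.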